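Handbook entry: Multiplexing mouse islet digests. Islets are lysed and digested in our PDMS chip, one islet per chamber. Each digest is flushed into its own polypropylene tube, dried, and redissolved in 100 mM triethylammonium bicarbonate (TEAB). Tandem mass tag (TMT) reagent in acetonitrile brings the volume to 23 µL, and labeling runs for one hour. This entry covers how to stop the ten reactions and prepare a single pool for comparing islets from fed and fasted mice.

Leftover TMT can tag peptides from other samples after pooling, so reporter intensities are trustworthy only if each reaction is quenched first. Hydroxylamine is the usual quencher. When it is followed by formic acid inside PDMS, it can produce bubbles and darken the channels, and an hour with Tris is used instead. Here the digests leave the chip before labeling, so neither quencher nor acid touches PDMS. Use the standard hydroxylamine quench.

1. Spin the tubes briefly. This collects droplets from the lids and walls that could otherwise escape the quench.
2. Add 2 µL of 5% hydroxylamine to each tube to reach 0.4%, which consumes the remaining reagent. For other volumes, calculate the addition as current volume × target concentration / (stock concentration − target concentration).
3. Vortex and incubate for 15 minutes at room temperature. A tube mixes in seconds, so it needs none of the extra time allowed for slow mixing in a chip.
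4. Add 25 µL of 10% formic acid to reach 5%, because C18 cleanup needs an acidic sample. Add it slowly with the lid open, since bicarbonate may fizz briefly.
5. Combine the ten samples in a fresh tube. With the reagent spent, peptides can no longer pick up another sample's tag.
6. Dry the pool and redissolve it in 0.1% formic acid. This removes acetonitrile, which would weaken peptide binding to C18.
7. Desalt on C18 to remove salts and reduce reagent byproducts before mass spectrometry.
8. Search the data with TMT as a variable modification. Count fully labeled matches separately, because a peptide with one tag may still have an unlabeled amine.

Reconsider the quencher only if quenching and acidification are moved onto the chip.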